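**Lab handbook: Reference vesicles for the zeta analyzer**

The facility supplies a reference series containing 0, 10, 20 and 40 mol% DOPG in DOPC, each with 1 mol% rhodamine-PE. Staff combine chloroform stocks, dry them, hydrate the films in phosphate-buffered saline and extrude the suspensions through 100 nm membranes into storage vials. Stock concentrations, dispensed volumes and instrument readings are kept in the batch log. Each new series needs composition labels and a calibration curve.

Most people would label the vials from the amounts dispensed, and that is correct here. Labels need more work when vesicles have been fused in fluorinated-oil droplets and released, because that route loses proportionally more DOPC and dye than DOPG. These references are only hydrated and extruded, so no retention correction applies.

1. Multiply each stock's molar concentration by its dispensed volume, and divide by the total moles of lipid. Put these fractions on the label, because extrusion leaves the ratio essentially unchanged.
2. Check each size distribution, since aggregates can make the readings unreliable.
3. Dilute all samples in the same buffer and measure them at one temperature, because ionic strength and viscosity affect electrophoretic mobility.
4. Take replicate readings and plot their means against labeled DOPG content. Allow the fit to curve, since zeta potential tends to level off at higher charge.
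5. Record the buffer and date with the calibration, so that users can reproduce the conditions when they compare their own samples.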